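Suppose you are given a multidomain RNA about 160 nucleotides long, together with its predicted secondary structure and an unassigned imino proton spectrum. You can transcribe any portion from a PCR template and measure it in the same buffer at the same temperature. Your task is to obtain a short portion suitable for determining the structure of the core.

Imino peaks arise from guanine and uracil protons protected from exchange with water, usually by base pairing. They fingerprint a fold even without assignments.

Question 1. Which fragments should you make first?

Remove 10 nucleotides at a time from both ends, because predicted helices may be wrong. Compare each spectrum with the original for new peaks and missing core peaks. Provisionally, core peaks are those any shorter fragment shows at their original positions.

Question 2. One fragment misfolds. Should you stop shortening?

No. An orphaned strand may be mispairing, and deleting it can restore the fold. Recombine primers to make asymmetric fragments, including smaller ones, and watch for returning native peaks.

Question 3. A fragment has extra peaks, while its shorter neighbour lacks core peaks. What next?

Lengthen the shorter at one end in single-nucleotide increments, then try trimming the other end. Steps of two or three could skip the only good boundary, though this sensitivity may not be typical. Select the shortest complete match without extras and verify it against the full-length imino NOESY.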